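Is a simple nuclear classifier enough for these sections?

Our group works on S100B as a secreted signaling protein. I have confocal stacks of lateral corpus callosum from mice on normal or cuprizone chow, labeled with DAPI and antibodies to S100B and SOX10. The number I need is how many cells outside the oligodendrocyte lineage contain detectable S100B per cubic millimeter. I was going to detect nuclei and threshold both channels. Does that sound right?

Best answer: Yes, go ahead. People get caught out in this region when they use S100B as a stand-in for all astrocytes, since perhaps a third can be negative for it. They need to compare marker coverage before counting. You're asking about cells that contain the protein itself, so the negative astrocytes fall outside your target and nothing is lost by omitting them.

Build 3D masks from DAPI and read both antibody intensities within them. S100B is present in the nucleus, so this works well. Use identical acquisition settings and a common thresholding rule based on your negative controls. Retain objects above threshold for S100B and below it for SOX10.

Spot-check coded images from each diet by hand, paying attention to crowded lesions where neighboring nuclei can merge. Keep the fields at a consistent mediolateral position, divide counts by sampled volume, and run your statistics on one value per mouse.

Label the axis "S100B-positive, SOX10-negative cells per cubic millimeter." A rise then means a greater density of cells with detectable protein, which is what you wanted to measure.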